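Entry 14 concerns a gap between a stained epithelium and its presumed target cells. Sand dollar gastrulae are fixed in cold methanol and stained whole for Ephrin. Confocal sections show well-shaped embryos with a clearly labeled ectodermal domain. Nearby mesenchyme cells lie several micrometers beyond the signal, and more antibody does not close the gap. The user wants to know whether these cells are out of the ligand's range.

The gap may have been created during fixation. In sea urchins, most Ephrin is carried on cytonemes, actin-containing threads that reach up to 15 µm into the blastocoel. Methanol and ordinary formaldehyde fixatives fail to preserve them, although the cell bodies still label well.

To investigate, start again with living embryos. Make up fresh 4% formaldehyde in PEM, which contains 100 mM PIPES, 5 mM EGTA and 2 mM MgCl₂ at pH 6.8. Draw off the seawater, since its calcium uses up EGTA, and add 20 or more volumes of fixative. After 20 minutes at room temperature, rinse gently in PBS, block and stain. Image the ectoderm side-on with at least 15 µm of underlying cavity, looking for threads positive for both Ephrin and actin.

The supporting evidence is qualitative and limited to one sea urchin species, and the concentrations come from general practice. Before using more antibody, compare phalloidin-stained sand dollar embryos fixed this way with siblings fixed in seawater formaldehyde. Judge by long projections and an intact blastocoel, because a normal outline cannot tell you whether cytonemes remain.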